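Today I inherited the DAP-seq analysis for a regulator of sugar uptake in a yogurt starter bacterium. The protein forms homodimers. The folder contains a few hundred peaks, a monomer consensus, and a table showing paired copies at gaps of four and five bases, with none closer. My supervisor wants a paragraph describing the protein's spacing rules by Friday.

I cannot write that closer spacings are absent. When subunits crowd together, one half-site can lose its resemblance to the consensus, so this table could omit the dominant arrangement. My few peaks undersample long motifs, so I will request long-insert SELEX with full-length protein and learn whole-site matrices with both halves unconstrained. Any unusual matrix must be enriched over shuffled peaks and lose most hits when I change its odd half's informative bases, showing that this half contributes. The precedent is thin and comes from plants, so Friday's paragraph will call tight spacings unresolved pending those checks.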